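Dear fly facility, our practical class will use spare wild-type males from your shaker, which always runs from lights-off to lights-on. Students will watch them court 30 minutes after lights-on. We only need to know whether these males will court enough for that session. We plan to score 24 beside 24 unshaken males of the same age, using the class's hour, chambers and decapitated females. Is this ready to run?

Age often muddles courtship comparisons, but you have matched it.

Your plan resembles a design that can mislead, in which one duration and one test time are used to judge a treatment's effects generally. A night of shaking leaves morning courtship roughly intact, although a 12-hour window ending four hours after lights-on reduces it, and 16 hours impairs it severely. Dawn arousal may hide some sleep pressure, though this has not been tested.

That misleads only someone who extends the result to other schedules, or to sleep loss as such. Your students will use this very schedule and hour. If dawn props up courtship in your check, it will do so in class as well, and any harm from shaking counts whatever its mechanism.

Go ahead as written, scoring both groups for 10 minutes.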